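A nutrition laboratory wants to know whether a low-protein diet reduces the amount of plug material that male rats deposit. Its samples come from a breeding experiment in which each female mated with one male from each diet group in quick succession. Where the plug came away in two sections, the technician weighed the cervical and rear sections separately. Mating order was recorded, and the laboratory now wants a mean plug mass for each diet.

Let A be the first rat's retained material and B the second rat's plug. If an amount x of B joins the cervical section, then

cervical mass = A + x, and rear mass = B − x.

Two weights cannot determine three unknowns. Nor does a tidy break imply x = 0, since bank vole plugs can split within the second male's material. Whether rat plugs often do so would need checking by isotope labelling.

Therefore record A and B as missing, report these exclusions, and calculate diet means from single matings after at least a week's rest.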